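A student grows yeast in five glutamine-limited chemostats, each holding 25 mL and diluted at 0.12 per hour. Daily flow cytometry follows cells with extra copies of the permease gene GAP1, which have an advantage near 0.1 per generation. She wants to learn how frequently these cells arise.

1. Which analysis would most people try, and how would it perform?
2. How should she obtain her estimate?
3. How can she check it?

1. Most would fit Wright–Fisher, which gets the advantage right but exaggerates the formation rate about fourfold. Matching effective population size does not prevent this, and the curves still fit because the rate compensates for incorrect timing.

2. She should fit each vessel with a stochastic chemostat simulator that begins at inoculation and includes nutrient-dependent division, washout and competing mutants.

3. She should generate chemostat trajectories with known rates, fit both models, and record estimated-to-true ratios and interval coverage. The fourfold figure has narrow support, and competition assays verify only the advantage.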